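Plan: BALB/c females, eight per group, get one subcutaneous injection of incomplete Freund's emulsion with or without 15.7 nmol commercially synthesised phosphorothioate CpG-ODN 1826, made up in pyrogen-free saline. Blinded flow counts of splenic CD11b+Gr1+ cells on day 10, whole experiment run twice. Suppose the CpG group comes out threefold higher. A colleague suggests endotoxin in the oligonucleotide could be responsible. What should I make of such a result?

Endotoxin can expand splenic myeloid cells, so the question is how much could be present. The dose of 15.7 nmol is about 100 micrograms of oligonucleotide. It is made by solid-phase chemistry, with no bacterial production step, and dissolved in pyrogen-free saline. Even assuming a generous 10 endotoxin units per milligram, each mouse would receive one unit, or roughly 0.1 nanograms. Tripling this population ten days after a single subcutaneous injection would probably take microgram amounts, roughly ten thousand times more. Anything contributed by the adjuvant or saline is shared by both groups.

Meanwhile, 100 micrograms of ODN 1826 is a strong TLR9 stimulus, and its nuclease-resistant backbone and the oil depot prolong exposure. Splenic enlargement with extramedullary myelopoiesis is an expected response, so endotoxin is not a credible explanation here.

With eight mice per group, blinded counting and agreement between the two runs, I would conclude that adding CpG-ODN 1826 to the emulsion increases splenic CD11b+Gr1+ cells about threefold at day 10.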